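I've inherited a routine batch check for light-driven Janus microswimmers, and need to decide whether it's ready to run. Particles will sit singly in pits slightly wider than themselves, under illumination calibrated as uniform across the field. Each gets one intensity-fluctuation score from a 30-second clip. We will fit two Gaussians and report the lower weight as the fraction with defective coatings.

Uneven lighting would be the usual suspect, but the calibration covers that.

I'm less comfortable with diagnosing a permanent fault from one short average in a tight space. Anything that stalls and restarts can look broken if it is watched mostly while stalled, and the resulting histogram can be perfectly repeatable.

Trapped bacteria alternate between vigorous and slow motion, so per-cell scores overcount the slow ones. My particles have no flagella, and I don't know that they switch. If they lodge against a wall and later escape, though, I'd overstate defects and reject good batches.

It needs a pilot first. I'll film for several minutes and plot each particle's intensity standard deviation in sliding 5-second windows, divided by an empty pit's, alongside uncoated controls. If particles keep to one level, the routine scoring can stay. If they visit both, I'll report time spent slow separately, and count only those that remain low nearly throughout as possibly defective, stating how long I watched.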